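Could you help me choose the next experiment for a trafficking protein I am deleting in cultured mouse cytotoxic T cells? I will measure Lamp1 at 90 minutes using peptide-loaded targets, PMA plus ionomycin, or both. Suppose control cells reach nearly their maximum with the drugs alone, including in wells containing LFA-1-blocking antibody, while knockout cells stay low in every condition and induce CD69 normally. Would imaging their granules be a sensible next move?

Yes, it would. Failed drug rescue can mislead when the drugs give only modest Lamp1 and a robust response still needs antigen and LFA-1 engagement on targets. Poor contact can then pass for poor secretion. That drug response varies from lab to lab and needs checking, which your design already does. In the case you describe, controls degranulate almost fully without targets, even under LFA-1 blockade, so failed target contact cannot explain the knockout's low response in those wells. Treat the granule pathway as your leading suspect, and image granule delivery and fusion.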